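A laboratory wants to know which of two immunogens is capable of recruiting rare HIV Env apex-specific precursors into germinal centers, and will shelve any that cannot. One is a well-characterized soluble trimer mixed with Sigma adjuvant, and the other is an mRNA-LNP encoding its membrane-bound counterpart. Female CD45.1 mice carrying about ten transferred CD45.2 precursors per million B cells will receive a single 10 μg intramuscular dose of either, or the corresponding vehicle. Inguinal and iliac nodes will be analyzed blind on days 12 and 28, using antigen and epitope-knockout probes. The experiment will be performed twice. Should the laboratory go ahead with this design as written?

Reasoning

The natural expectation is that two forms of one trimer, if both bind the precursor, will each recruit some cells. Much of the design supports that comparison. Congenic markers and knockout probes establish origin and specificity, the chosen nodes suit a hindlimb injection, and days 12 and 28 should catch both early and persistent responses. Equal masses of RNA and protein are not equivalent doses, but that matters little if both work.

The harder case is a capable immunogen scoring zero. At ten precursors per million B cells, a draining node holds only a few to a few tens of them at once. Recruitment therefore depends partly on intact antigen lasting while more circulate through. The mRNA supplies fresh, multivalent, membrane-bound trimer for days. A soluble bolus offers less avidity, can lose its quaternary apex epitope as it degrades, and exposes a base that attracts abundant host competitors. It could produce healthy germinal centers containing almost no donor cells.

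Would that mean the protein cannot recruit them? Not necessarily, because the same formulation given intraperitoneally reaches the spleen, where many more precursors reside. Vehicle controls cannot distinguish an incapable immunogen from an unfavorable route, and repeating the experiment would reproduce the handicap. A false negative for the protein is thus a substantial risk, though far from certain, and shelving would make it permanent.

The laboratory should amend the design before proceeding. It should add a group receiving the adjuvanted trimer intraperitoneally at the same precursor frequency, with spleens analyzed, and include recipients with a high precursor frequency as a positive control for each immunogen. A negative intramuscular result alone should count only against that regimen.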